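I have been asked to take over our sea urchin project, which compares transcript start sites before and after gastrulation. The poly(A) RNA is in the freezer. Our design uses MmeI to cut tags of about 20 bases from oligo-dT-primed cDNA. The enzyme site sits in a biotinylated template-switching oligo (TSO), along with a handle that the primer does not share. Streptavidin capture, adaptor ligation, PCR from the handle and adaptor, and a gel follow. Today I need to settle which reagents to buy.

My instinct is to leave the oligo-dT plain, since I only want 5′ ends on the beads. But I should be asking what survives the entire procedure.

If reverse transcriptase copies the primer out to its bare 5′ end and then jumps to the TSO, I get junk with biotin, an MmeI site and the handle. It could be cut to tag length, so even the gel would miss it. That mechanism is conjecture, but nothing in it depends on the restriction enzyme.

I will therefore buy both oligos with 5′ biotin-TEG, and keep it on both primers when making double-stranded cDNA. The bulky group should curb products containing the primer's sequence. The extra poly(A) ends on my beads lack the TSO handle and should fall behind in the final PCR. I could not count on that with a shared handle.

Support for this modification is thin and comes from EcoP15I libraries. I will split one RNA sample between plain and modified primers, then compare the fractions of raw reads matching the primer or its reverse complement.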